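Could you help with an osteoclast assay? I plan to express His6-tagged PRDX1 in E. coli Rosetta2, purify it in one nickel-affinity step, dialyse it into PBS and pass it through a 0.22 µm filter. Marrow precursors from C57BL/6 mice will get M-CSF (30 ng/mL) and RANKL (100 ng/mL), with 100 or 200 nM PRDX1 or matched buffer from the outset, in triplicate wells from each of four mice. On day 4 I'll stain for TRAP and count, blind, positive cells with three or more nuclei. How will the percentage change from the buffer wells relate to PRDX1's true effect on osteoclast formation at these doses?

Lysing E. coli releases abundant lipopolysaccharide (LPS), which commonly follows proteins through a nickel column. Its aggregates stay inside dialysis tubing and pass through a 0.22 µm filter, so your protein will very probably contain endotoxin that the matched buffer lacks.

Is there enough to matter? Your doses are about 2 to 5 µg/mL of PRDX1. Even at a rough, modest 1 to 100 endotoxin units per µg, the wells would receive around 0.2 to 50 ng/mL of LPS. Marrow precursors respond through TLR4 in this range, and LPS present from the start of RANKL treatment suppresses their commitment to osteoclasts.

The percentage change will therefore combine any PRDX1 effect with a probable LPS inhibition. Expect fewer osteoclasts, possibly far fewer, even if PRDX1 does nothing. A real inhibition could be exaggerated and a real stimulation hidden. Dose dependence and agreement between mice won't separate these, because the contaminant rises with the protein dose in every animal.

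Remove endotoxin with Triton X-114 phase separation followed by detergent removal, or use mammalian-expressed protein. Measure what remains, aiming for below roughly 0.05 units/mL in the well, and include LPS alone at that level. Also test protease-digested, heated PRDX1, since inhibition that survives destruction of the protein points to a contaminant. Only with those controls can you assign the change to PRDX1.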